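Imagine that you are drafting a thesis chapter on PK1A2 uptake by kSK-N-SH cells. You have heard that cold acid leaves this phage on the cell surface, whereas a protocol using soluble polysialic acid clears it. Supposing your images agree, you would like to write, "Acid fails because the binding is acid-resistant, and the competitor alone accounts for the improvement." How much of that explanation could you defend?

You can be firm about what happens. The phage stays on the surface by binding polysialic acid, and excess soluble polysialic acid competes for that binding. Cold acid leaves phage attached, ready to be miscounted as internalized, and it alters cell morphology. The full competition protocol removes all visible surface phage.

Now look at what that protocol contains. There are two medium washes, three five-minute incubations in medium with 1 mg/mL polysialic acid at 37 °C, and five PBS washes. Compared with acid on ice, you have also changed the temperature, the liquid and the amount of washing. Any of those may contribute, so your sentence claims more than the comparison shows.

To test the competitor's role, bind fluorescent phage at 4 °C and run the procedure with and without it, beside unstripped wells. If the surface clears without competitor and no new vesicles appear, warmth and washing suffice.

For your chapter, credit removal to the complete protocol, and report infectious uptake as the lysed titer minus the titer of matched, unlysed cells.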